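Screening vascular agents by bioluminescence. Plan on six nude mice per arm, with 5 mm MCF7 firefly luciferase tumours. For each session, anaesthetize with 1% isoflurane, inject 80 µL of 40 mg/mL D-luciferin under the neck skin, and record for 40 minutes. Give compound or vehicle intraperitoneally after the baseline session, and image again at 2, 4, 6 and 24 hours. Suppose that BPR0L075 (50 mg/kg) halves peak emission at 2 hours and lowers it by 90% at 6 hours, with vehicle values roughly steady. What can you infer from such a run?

BPR0L075 rapidly and progressively suppresses tumour light output, consistent with acute vascular disruption that is evident by 2 hours and severe by 6 hours.

Subcutaneous luciferin must reach the tumour through the blood, so vascular shutdown cuts substrate delivery, along with the oxygen needed for emission. A fall within hours fits this better than loss of tumour mass. The percentages describe light output, which also depends on ATP and cell viability, so a perfusion stain or Doppler imaging would confirm the mechanism in a hit.

Could luciferin left from the previous session distort the readings? Emission typically peaks at roughly 10–20 minutes and has fallen to a small fraction of that by two hours. Any remainder would add light, slightly understating the drop. Vehicle mice also follow the same injection schedule, and their steady peaks show that no appreciable accumulation occurs. Carryover therefore does not change the interpretation.

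Advance the compound as a candidate vascular disrupting agent, and use the 24-hour session to see whether suppression persists or recovers.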